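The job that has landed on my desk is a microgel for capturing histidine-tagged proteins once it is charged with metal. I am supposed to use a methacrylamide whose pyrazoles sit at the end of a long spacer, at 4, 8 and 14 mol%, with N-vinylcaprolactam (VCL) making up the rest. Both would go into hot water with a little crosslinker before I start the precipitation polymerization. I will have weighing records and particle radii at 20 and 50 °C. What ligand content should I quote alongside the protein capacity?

I am tempted to quote the recipe. However, short-spacer pyrazole methacrylamides reach up to about double their intended content in aqueous batch VCL microgels, and at worst exclude VCL at 15 mol% feed. The long-spacer methacrylate BPMA-L matches its feed at 5–15 mol%. My monomer shares a feature with each, and which it follows is unsettled. If it accumulates too, I would overstate the protein captured per ligand.

Radii cannot decide this, since partly enriched particles still shrink when warmed.

So I will dialyze and dry the 14 mol% product, weigh out m grams, and run proton NMR in deuterated chloroform with a known quantity of benzyl benzoate. After looking for poly(VCL) signals, I will integrate a clean comonomer peak. Its moles are n = n_standard × (I/H)/(I_standard/H_standard), with I the integral and H the proton count. Leaving out crosslinker, VCL moles are v = (m − nM)/139.2 for comonomer molar mass M.

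If n/(n + v) is close to 0.14, I keep the recipes and quote their feeds. If it is clearly higher, I move to BPMA-L.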